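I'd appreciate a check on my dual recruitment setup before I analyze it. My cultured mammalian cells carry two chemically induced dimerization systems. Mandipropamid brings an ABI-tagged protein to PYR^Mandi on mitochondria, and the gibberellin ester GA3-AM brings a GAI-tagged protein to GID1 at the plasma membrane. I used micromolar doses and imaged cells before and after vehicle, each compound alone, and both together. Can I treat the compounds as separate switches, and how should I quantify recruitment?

Yes, you can treat them as separate switches. Trouble arises when an engineered receptor meets its parent's ligand: micromolar ABA-AM, an abscisic acid ester, weakly activates PYR^Mandi and needs titrating down. Your second input is gibberellin, which uses an unrelated receptor and a different partner. The gibberellin and mandipropamid systems are orthogonal, so keep your doses and analyze as usual.

1. Subtract background and correct any spectral bleed-through.
2. Outline the mitochondria and plasma membrane independently of the recruited proteins' signals.
3. In each cell, divide each recruited protein's mean intensity at its destination by its mean cytosolic intensity.
4. Subtract the pretreatment ratio from the post-treatment ratio, and compare that change with vehicle.
5. Summarize by independent experiment, reporting the single and combined treatments separately.

Attribute mitochondrial ABI recruitment to mandipropamid and membrane GAI recruitment to GA3-AM. Your single-compound images already supply the routine specificity controls, and there is no reason to add a search for a selective dose.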